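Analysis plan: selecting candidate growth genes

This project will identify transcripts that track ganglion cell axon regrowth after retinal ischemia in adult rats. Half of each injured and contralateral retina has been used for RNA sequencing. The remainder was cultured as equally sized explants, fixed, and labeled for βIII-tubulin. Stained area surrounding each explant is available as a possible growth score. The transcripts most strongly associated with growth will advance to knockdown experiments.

The growth score must be specific to axons before any gene is ranked. Ischemia increases the emigration of Müller cells and astrocytes, a subset of which express βIII-tubulin. Ranking against stained area could therefore fill the shortlist with genes for glial activation.

We will restain for GFAP and nuclei and image each full perimeter. A masked observer will count slender, continuous, tubulin-positive, GFAP-negative fibers intersecting a boundary 200 µm from the tissue. Confocal sections will be used to retain axons lying along glial processes. Each retina's score will be the mean of five to eight attached explants.

Within-animal differences in this score will then be related to within-animal differences in expression. We will repeat the analysis for glial migration, defined as GFAP-positive area outside the explant divided by explant area. Transcripts associated only with migration or total tubulin area will not advance, and those associated with both axons and glia will be flagged.

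The glial fraction of tubulin area is not well established, so we will estimate it from our own co-stained images.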